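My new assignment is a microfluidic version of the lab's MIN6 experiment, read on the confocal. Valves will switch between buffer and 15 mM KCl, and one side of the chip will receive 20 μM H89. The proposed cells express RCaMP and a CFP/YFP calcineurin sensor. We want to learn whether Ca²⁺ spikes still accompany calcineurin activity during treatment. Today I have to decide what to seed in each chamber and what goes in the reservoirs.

These are still MIN6 cells getting KCl pulses in H89, so I should expect a flat RCaMP trace with spikes continuing unseen. Cleaner solution changes give me no reason to trust that trace. I need YC-Nano50, whose affinity is high and which does pick up these spikes.

Can it go into the sensor cells? No, because both constructs emit through CFP and YFP. That makes four chambers: RCaMP with the calcineurin sensor, and RCaMP with YC-Nano50, each treated and untreated. All four get the same valve timing.

On the treated side, H89 belongs in both reservoirs and must be flowing before pulse one, so the washes never remove it. I'll also program buffer-to-buffer switches, in case valve movement shifts the signal. The untreated dual-indicator chamber has to show both indicators following KCl.

I'll call a spike when YC-Nano50 rises with KCl, falls on washing and beats the blank switches. Such events under H89 will go in my report as persisting spikes in parallel cells, with no amplitude attached. I'm seeding all four chambers.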